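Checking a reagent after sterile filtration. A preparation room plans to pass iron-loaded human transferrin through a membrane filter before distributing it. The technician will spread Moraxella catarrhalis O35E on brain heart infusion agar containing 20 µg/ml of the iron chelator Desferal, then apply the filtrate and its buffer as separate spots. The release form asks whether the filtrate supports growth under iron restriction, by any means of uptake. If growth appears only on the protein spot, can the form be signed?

It can. The reading of a feeding assay depends on the claim attached to it, and this claim is simply that the liquid supports growth.

Extra care is needed when the claim names a receptor. On this agar at 20 µg/ml Desferal, O35E cells lacking the transferrin receptor TbpA grow on human transferrin as well as wild type does, even though the rest of the plate stays clear. Someone studying TbpA must therefore raise the chelator until the receptor mutant fails while wild type thrives, which happens at 30–50 µg/ml in this system.

The release form, however, accepts any means of uptake. Iron that reaches the cells without TbpA counts just as much as iron delivered through it. The two planned controls cover everything being asserted. A clear background shows that the agar cannot sustain visible growth by itself, and an empty buffer spot shows that the buffer is not responsible.

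The technician should run the plate as planned at 20 µg/ml and sign the form if growth is confined to the filtrate.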